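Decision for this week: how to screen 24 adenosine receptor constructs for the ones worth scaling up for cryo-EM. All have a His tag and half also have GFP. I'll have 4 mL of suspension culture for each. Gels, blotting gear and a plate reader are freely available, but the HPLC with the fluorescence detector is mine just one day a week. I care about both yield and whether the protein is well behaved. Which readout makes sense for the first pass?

I'd use fluorescence size-exclusion chromatography (FSEC) on crude detergent lysates, because it reports both yield and homogeneity. A Western can't distinguish folded receptor from aggregate. Read the GFP constructs directly and label the others with a fluorescent multivalent NTA probe that binds the His tag.

- Harvest each culture as four 1 mL pellets, record cell counts and freeze until your HPLC day.
- Solubilize one pellet for an hour at 4 °C in 200 µL of 50 mM HEPES pH 7.5, 150 mM NaCl, 1% DDM, 0.2% CHS and EDTA-free inhibitors. Include a ligand suited to your subtype and intended state, such as 10 µM ZM241385 for inactive A2A.
- Clear at 100,000 g for 20 minutes. Reading GFP on the plate reader before and after gives extraction efficiency.
- Inject 10 to 25 µL onto a Superose 6 Increase or Superdex 200 Increase 5/150 column in buffer with 0.03% DDM and 0.006% CHS. At about 15 minutes each, all 24 fit into a day, whereas a 10/300 column needs an overnight autosampler run.

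Favor a single symmetrical peak with little void material over a taller, ragged one. Rank the two groups separately because their signals aren't equivalent, and run untransfected lysate with the probe to identify background. Try the probe on one GFP construct first, using a spectrally distinct dye, to confirm that both signals give the same peak.

If you can't get the probe this week, run an anti-His blot of total and solubilized material from all 24, unboiled, and use your HPLC day for the GFP twelve. The best His-only constructs can follow after small nickel purifications, using tryptophan fluorescence, though weak expressers may need more culture.

For the best six, heat lysate from spare pellets for 10 minutes at several temperatures between 30 and 60 °C, spin and rerun. Scale up the two or three whose peaks survive best.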